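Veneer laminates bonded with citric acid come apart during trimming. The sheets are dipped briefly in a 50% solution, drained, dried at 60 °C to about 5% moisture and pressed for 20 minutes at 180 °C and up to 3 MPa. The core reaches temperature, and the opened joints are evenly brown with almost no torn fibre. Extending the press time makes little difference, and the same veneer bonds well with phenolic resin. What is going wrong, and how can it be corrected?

Most likely, the dipping is at fault. It coats both faces of every joint, which can make citric acid bonds delaminate, though whether placement or excess acid is responsible is uncertain. Browning and the lack of response to longer pressing argue against undercure.

1. Coat only one face per joint. Spray or brush about 134 g/m² of the 50% solution onto the upper face of every sheet but the top one, checking by weight. Dry as before and stack coated against bare. That dose suits poplar, so confirm it on your veneer.

2. The faces may barely touch, particularly if they are rough or show glossy high spots after opening, and citric acid cannot fill gaps as phenolic does. Sand before coating and hold 3 MPa, calculated on panel area, through the cure.

Press four small samples together: dipped and coated on one face, each with and without sanding. Split them and compare torn fibre. If none improves, try three parts sucrose to one of acid at 200 °C for a more substantial glue line.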